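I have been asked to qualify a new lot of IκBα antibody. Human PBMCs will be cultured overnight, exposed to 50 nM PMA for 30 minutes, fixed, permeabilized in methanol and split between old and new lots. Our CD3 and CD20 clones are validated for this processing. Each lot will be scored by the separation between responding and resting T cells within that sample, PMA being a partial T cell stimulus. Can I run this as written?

The obvious worry is that methanol will ruin lineage staining, but these clones are already validated for it.

I am less comfortable with "partial", a description earned in assays of final function and here applied to an initial signal. A stimulus can be incomplete because it engages only some pathways, while still engaging those in every cell. It then leaves no resting subset for an assay of those pathways to find.

PMA is partial in that cytokine production normally needs ionomycin too. IκBα loss comes much earlier, probably through protein kinase C acting on IκB kinase. My score needs a bright resting peak beside a dim responding one, and I would get a single dim peak. I could end up failing two perfectly good lots.

At this dose and time, PMA alone activates NF-κB in essentially all T cells, so the resting reference has to come from another tube. B cells cannot provide it, since they respond throughout as well. Monocytes do not respond robustly, but their baseline staining need not match a T cell's. I will add a vehicle tube from the same donor, process it identically, and stain both treatments with both lots. I will include phospho-p65 to confirm activation, and score each lot by the drop in median T cell IκBα from vehicle to PMA.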